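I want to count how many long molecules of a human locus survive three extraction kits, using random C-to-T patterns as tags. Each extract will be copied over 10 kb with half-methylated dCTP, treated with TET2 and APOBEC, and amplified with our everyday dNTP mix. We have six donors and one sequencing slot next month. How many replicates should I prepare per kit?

Before settling that, notice that every count depends on recovering long, extensively rewritten molecules with a recipe meant for ordinary DNA. Such molecules can fail to amplify even though their tags are properly in place. Nobody knows why, and repeating a reaction with a shared weakness does not remove the weakness.

Here, a template that yields no product contributes no pattern. You could undercount in every extract, decide that all three kits destroy long DNA, and spend your slot doing it.

The methylated nucleotide belongs in the amplification too, where 5-methyl-dCTP can turn a failed 10 kb reaction into an efficient one without changing the tags. Split one converted sample this week. Give half your everyday mix, and half 100 µM 5-methyl-dCTP, 100 µM dCTP and 200 µM each of dATP, dGTP and dTTP, using a long-range enzyme that reads uracil and accepts the analogue. Neither the gain nor the best ratio is established, so compare them on a gel between 15 and 30 cycles. Then fix one working recipe for all kits, with a single round of initial copying so that each pattern represents one extracted strand, and choose your replicate number from the scatter in pilot counts obtained with it.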